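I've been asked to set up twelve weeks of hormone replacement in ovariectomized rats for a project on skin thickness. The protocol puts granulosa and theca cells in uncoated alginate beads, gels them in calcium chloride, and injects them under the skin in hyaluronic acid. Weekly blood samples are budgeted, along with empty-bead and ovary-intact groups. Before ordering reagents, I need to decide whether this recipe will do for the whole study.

The usual approach is to gel with calcium and trust that live cells mean steady hormones. Its flaw shows in some poly-L-ornithine-coated capsules placed in the rat omentum. Their estradiol falls from around day 40–60, although most cells survive, progesterone holds, and FSH and LH stay suppressed. Gelling those capsules with strontium prevents the fall.

My beads, though, have no coating and go under the skin in hyaluronic acid. That design can keep estradiol near ovary-intact levels through week 12 with calcium. Labs get different results, and nobody knows why, so I'll confirm ours with the samples already budgeted.

I'll assay estradiol and progesterone each week, plot them against both control groups, and look for mineral when I retrieve the beads. Ups and downs around the intact level are expected. Only a slide in estradiol alone over several weeks would give me cause to compare gels. With the weekly values confirming that it holds, strontium has nothing to fix over these twelve weeks.

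I'm ordering calcium chloride and following the protocol as written.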